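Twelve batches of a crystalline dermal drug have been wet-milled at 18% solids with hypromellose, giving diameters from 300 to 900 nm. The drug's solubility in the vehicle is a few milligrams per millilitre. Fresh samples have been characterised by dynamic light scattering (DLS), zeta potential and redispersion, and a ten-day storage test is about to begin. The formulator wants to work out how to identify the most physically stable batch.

Screen by microscopy first, and rank only needle-free batches. This order follows from how particles change and how they are measured.

A particle of radius r has solubility S = S₀ exp(2γV/rRT), where S₀ is bulk solubility, γ interfacial energy, V molar volume, R the gas constant and T absolute temperature. Halving r doubles the exponent. Liquid in equilibrium with fine particles is therefore supersaturated towards large crystals, which grow at their expense. Appreciable solubility and warmth speed this transfer, so the finest batch may be the most vulnerable.

DLS, however, describes the prevailing nanoparticles in a diluted aliquot. Sparse needles can settle or escape sampling, leaving Z-average and polydispersity steady. Zeta potential and redispersion address aggregation and caking. The needles must therefore be sought directly.

1. Examine fresh, redispersed, undiluted samples at 200× and 500×. Photograph a fixed number of fields, prevent drying, and score needles longer than 2 µm as present or absent.
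2. Record positive batches as initial failures and omit them from the storage analysis.
3. Store the others sealed for ten days at room temperature and 40 °C, then repeat the microscopy. Run DLS alongside, diluting with drug-saturated solution filtered at 0.1 µm.
4. Reject every batch with needles. Choose among the remainder, confirming in independent preparations and the final vehicle. If none remains, try gentler milling and more steric polymer.

Given enough passes and failures, fit ln[p/(1−p)] = a + bd separately for each condition, with p the needle probability and d the initial diameter. Setting p to one half gives the transition diameter, −a/b, which should be reported with its uncertainty. Negative b means that finer batches are riskier.

The supporting evidence is narrow, and size is hard to separate from milling regime, so judge each batch by its own slides. A ten-day pass does not establish shelf life.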